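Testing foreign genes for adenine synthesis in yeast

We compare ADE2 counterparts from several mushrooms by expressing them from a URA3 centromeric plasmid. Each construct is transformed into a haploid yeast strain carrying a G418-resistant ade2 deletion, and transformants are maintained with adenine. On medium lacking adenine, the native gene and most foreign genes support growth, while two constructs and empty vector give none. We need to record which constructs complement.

1. Score these plates directly. Negatives need tetrad dissection when an essential gene is tested by plating a sporulated diploid on haploid-selection medium, where real rescue can go unseen. These transformants are already living deletion haploids carrying the plasmid, so there are no rescued spores to recover.
2. Spot matched dilutions of independent transformants on medium lacking uracil, with and without adenine. The supplemented plate confirms that viable, plasmid-bearing cells were applied.
3. Include empty vector and native ADE2 on each plate, because they define no rescue and full rescue.
4. Keep the plates for about a week so that slow growth can appear. Record reproducible growth above empty vector as complementation, and call it partial if it is consistently weaker than the native control.
5. Record constructs that still match empty vector as not complementing under these conditions, since expression or codon usage could be responsible.

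Reports of missed rescue after haploid selection are mixed between labs. Anyone moving to that design should check their own negatives by dissection.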